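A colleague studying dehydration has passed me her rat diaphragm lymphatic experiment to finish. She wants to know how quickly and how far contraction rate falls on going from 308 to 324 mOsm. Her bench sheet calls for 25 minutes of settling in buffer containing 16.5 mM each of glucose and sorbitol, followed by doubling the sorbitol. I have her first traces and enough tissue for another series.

Each of these traces comes from a vessel responding to two simultaneous changes, higher osmolarity and more sorbitol. Even with osmolarity fixed, swapping 33 mM glucose for sorbitol cuts the rate about in half. Her baseline is therefore likely depressed already, and the fall probably overstated. Converting to percentages won't disentangle it.

I'll rerun the step with mannitol rising from 16.5 to 33 mM, keeping her salts and glucose and measuring both osmolarities. Simply changing bottles isn't enough, though. Her settling period would outlast the roughly 20 minutes for which mannitol is dependable, so my tissue will settle in glucose-only solution.

Since abundant glucose can quiet lymphatics too, I'll begin by testing our levels against about 5 mM. Once they are non-suppressive, I'll confirm how long mannitol controls keep pace with glucose-only vessels at 308 mOsm.

Each run then gets 5 baseline minutes and at most 15 at 324. Minute-by-minute counts beside time-matched mannitol controls will give her the onset and plateau, though high mannitol isn't proven wholly inert.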